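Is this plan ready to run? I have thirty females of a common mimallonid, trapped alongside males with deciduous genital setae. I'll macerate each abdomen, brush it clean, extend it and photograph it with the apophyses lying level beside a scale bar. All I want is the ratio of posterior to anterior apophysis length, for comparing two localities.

Best answer: Foreshortening is the usual worry with such measurements, but laying the rods level takes care of that.

What caught my eye is that you handle the specimen before recording it, which can make anything loosely held seem never to have been there. A small RNA can similarly fall off ribosomes during extraction and centrifugation, and so appear to have been free. In female mimallonids, extension can push most of the loose, apparently male-derived setae out of the terminal pouches, which is why studies of transfer need photographs taken beforehand.

For that loss to mislead, however, your answer must depend on what is lost. You are measuring only apophyses, sclerotised rods continuous with the female's own cuticle. Setae may well spill into your dish, and the rods will be just as long afterwards. Go ahead and clean, extend and photograph as planned, using the same measuring landmarks for both localities.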